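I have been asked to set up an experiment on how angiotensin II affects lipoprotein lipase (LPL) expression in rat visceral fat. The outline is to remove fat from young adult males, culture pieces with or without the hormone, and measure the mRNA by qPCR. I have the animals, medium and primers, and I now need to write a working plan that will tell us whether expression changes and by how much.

Above all, I must book euthanasia for six hours after lights-on. I will check the room's timer, and if its 12-hour day begins at 06:30, I will start at 12:30.

My instinct was to use fed rats two or three hours into their day. That slot is untested, though, and close to lights-on, when perirenal fat shows no detectable LPL suppression. Mid-dark is also unresponsive, while mid-light and lights-off work. The pattern follows phospholipase C β4 (PLCβ4), the probable relay, so a night of eating does not ensure a response.

The rest of my plan follows from that.

1. I will provide chow and water to the end, including in holding cages, because fasting lowers PLCβ4 and can abolish suppression.
2. I will take additional rats shortly after the first, log each time, dissect promptly and freeze a piece of each pad.
3. I will divide each rat's perirenal fat between vehicle and hormone. Depots must stay separate, since inguinal fat responds in the opposite direction.
4. I will include 1 µM angiotensin II for 18 hours as a benchmark, although it is far above blood levels. Preincubation stays fixed, as I do not know how long the tissue retains its initial state.
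5. I will calculate ΔCt = Ct(LPL) − Ct(reference), ΔΔCt = ΔCt(treated) − ΔCt(vehicle), and fold change = 2^(−ΔΔCt).
6. I will pilot lights-on against six hours later, compare ΔΔCt directly, and size the main experiment from its spread.
7. If LPL does not fall, I will review timing and food access, and measure PLCβ4 protein in the frozen pieces. Phorbol myristate acetate at 10-100 nM should still lower LPL if the downstream pathway is intact.

The support for this schedule is thin and proves neither an optimum nor clock control. I would check it afresh for females or for another depot, species, hormone or feeding regimen.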